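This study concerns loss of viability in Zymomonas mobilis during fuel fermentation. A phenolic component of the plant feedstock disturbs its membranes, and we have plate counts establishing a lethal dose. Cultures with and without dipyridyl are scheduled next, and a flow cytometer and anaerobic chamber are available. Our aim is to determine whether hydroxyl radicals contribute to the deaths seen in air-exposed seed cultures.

We will interpret a lack of rescue only after showing that dipyridyl lowered the radical signal in phenolic-treated cells. A clean chelator-only control is insufficient, since dipyridyl combined with a membrane-active substance can increase that signal, DNA damage and mortality. Published findings conflict and may not transfer to Zymomonas, so we will check directly.

At least three independent cultures will receive phenolic or solvent at each of 0, 250 and 500 µM dipyridyl. Every condition will supply colony-forming units (CFU), hydroxyphenyl fluorescein cytometry and a dye-free control. The endpoint will be log10(CFU without phenolic / CFU with phenolic) at matched chelator doses.

Parallel decreases in signal and killing will suggest a radical contribution. A baseline signal with persistent killing will suggest that radicals are not needed. An undiminished or rising signal will be classed as inconclusive, and greater killing as a chelator interaction.

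Even if dipyridyl protects, we will compare both readouts aerobically and anaerobically without it. Anaerobic runs will use oxygen-free starters, purged medium and an obligate aerobe that must fail to grow. Fully retained killing will exclude a requirement for reactive oxygen, while leaving a contribution in air possible.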